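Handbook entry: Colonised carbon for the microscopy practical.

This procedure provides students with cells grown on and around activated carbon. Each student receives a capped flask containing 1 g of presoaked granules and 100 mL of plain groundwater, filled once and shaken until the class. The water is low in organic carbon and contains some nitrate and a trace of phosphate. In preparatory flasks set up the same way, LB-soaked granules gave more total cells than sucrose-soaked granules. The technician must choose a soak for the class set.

Use LB, as the preparatory flasks indicate. A flask result can mislead when the carbon is destined for a once-through column, where incoming water keeps supplying nitrogen and phosphorus and can make sucrose the better preload. The class flasks are filled once, so they have the same mineral budget as the preparatory ones.

1. Shake the carbon in sterile diluted LB for 24 hours at room temperature, aiming for about 10 mg substrate carbon per dry gram. LB provides the nitrogen and phosphorus that this small volume of water lacks.

2. Check loading as the fall in dissolved organic carbon concentration × volume ÷ dry mass, because not everything offered will adsorb.

3. Rinse briefly to remove leftover broth, then add the groundwater, which serves as the inoculum.

4. Keep the volume, shaking and incubation time as before, so that the preparatory result still applies.

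5. Include a flask of unloaded carbon to show the effect of the soak. Sonicate all granule samples identically before counting, because cell recovery is incomplete.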